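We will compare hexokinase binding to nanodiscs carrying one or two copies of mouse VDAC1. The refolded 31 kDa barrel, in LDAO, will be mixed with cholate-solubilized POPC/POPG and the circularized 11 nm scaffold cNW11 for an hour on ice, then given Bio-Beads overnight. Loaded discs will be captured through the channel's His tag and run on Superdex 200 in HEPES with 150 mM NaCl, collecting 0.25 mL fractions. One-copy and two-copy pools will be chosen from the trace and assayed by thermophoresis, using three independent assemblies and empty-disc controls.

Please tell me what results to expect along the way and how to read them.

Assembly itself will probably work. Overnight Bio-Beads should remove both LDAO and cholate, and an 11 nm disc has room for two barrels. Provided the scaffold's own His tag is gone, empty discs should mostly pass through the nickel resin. That room is tight, however, since two barrels nearly 5 nm wide must share a bilayer about 9 nm across. What has to give when the second goes in? The circular belt cannot lengthen, so lipid must leave. A footprint near 20 nm², at 0.6 nm² per lipid in two leaflets, displaces about 65 lipids, which outweigh the 31 kDa added. The belt may also become oval and enclose less area.

On Superdex 200, disregard aggregate at the void and keep any resolved disc peaks apart. I would provisionally read the earlier one as wide, lipid-rich discs with one copy, and the later as compact discs with two. That is only a geometric estimate, so count the pores in each pool by cryo-EM before interpreting thermophoresis.

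If the counts differ clearly, compare hexokinase affinities across the three assemblies, using empty discs to reveal binding to lipid or scaffold. If the pools hold similar mixtures, matching curves say nothing about copy number.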